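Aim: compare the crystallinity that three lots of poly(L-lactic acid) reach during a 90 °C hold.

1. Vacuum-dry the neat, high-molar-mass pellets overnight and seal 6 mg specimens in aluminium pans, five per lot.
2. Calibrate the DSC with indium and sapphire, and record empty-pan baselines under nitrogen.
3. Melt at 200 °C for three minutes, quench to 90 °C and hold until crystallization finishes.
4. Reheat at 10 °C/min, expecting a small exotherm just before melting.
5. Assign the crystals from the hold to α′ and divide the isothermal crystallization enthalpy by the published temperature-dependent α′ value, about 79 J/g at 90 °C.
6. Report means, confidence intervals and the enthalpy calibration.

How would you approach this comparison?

Following the chains through the thermal programme, the first hazard comes in the melt, where water can shorten them and surviving crystals can seed later growth. Overnight vacuum drying and only three minutes at 200 °C should keep degradation small. That temperature is also comfortably above the usual melting range, so little memory of the pellets' processing should remain.

During the quench, the chains pass through the range where they crystallize fastest, roughly 100 to 120 °C. Crystals formed there, or while the instrument settles, would be missing from your integral. However, neat, high-molar-mass PLLA takes minutes to crystallize appreciably, so a rapidly cooled 6 mg specimen should reach 90 °C essentially amorphous. The exotherm will be broad, but holding until it finishes gives you a final baseline for integration.

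At 90 °C, the chains pack predominantly into the disordered α′ form, so your assignment is reasonable. On reheating, those crystals reorganize into α, producing the small exotherm you expect. The final melting peak therefore describes material that has changed since the hold. This would complicate a crystallinity calculated from melting, but your calculation uses the heat released while the original crystals were forming.

The remaining risk is a mismatched reference enthalpy. The familiar 93 J/g would be inappropriate here, because the value depends on both crystal form and temperature. Your figure of about 79 J/g matches the form and the temperature of the measurement. Its uncertainty affects the absolute percentages, but scales all three lots equally. Differences in D-lactide content could alter how much each lot crystallizes, which is part of what you want to compare.

I would go ahead as planned. I am fairly confident that the risk of a misleading comparison is low, with the ranking of the lots more certain than their absolute crystallinities.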